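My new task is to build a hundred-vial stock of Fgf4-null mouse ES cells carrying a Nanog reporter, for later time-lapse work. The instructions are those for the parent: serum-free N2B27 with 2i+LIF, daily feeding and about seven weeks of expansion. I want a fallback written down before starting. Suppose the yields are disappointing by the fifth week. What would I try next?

I'd instinctively replace the supplements or thaw another clone. Both responses assume that a recipe proven on the parent must suit its derivative indefinitely. Yet a defined medium offers few outside signals, and cells missing one of their own secreted factors may cope for days without coping for weeks.

The missing factor here is FGF4. If the trouble lies in that pairing of genotype and medium, a new clone could start well and then fade too, costing me another five weeks.

And Fgf4-null cells are liable to a severe loss of proliferation in long-term serum-free 2i+LIF, even though MEK is blocked anyway. The explanation is unknown. I therefore can't count on recombinant FGF4, whose ability to rescue differentiation doesn't show that it restores growth under the inhibitor.

With a slow culture, my next step would be to divide it into sisters with and without serum and compare their counts, ideally in a second clone too. But it makes more sense to adopt the fallback from the beginning. I'll plate on fibronectin, add 10% fetal bovine serum to the complete 2i+LIF, and log cumulative doublings throughout. The vials will go out with instructions to maintain the cells that way and take the serum off at least one day before imaging.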